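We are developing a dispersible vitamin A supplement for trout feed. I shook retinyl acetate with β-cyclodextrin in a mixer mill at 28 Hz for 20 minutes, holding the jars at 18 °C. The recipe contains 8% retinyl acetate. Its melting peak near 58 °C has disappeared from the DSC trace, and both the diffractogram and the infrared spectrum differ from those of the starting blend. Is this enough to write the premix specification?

Your specification needs a measured vitamin content first. Retinyl acetate is fragile and melts easily, and the balls generate hot spots that a thermostat cannot prevent. Damaged vitamin can produce the very changes you describe, so a label based on the recipe could leave the trout underdosed.

Under dim light, extract three fresh samples and an unmilled control, then determine intact retinyl acetate by HPLC. Loading equals vitamin mass over powder mass, and recovery equals that loading over 0.08, adjusted for moisture. Follow up a low value with longer extraction and washings from the jars and balls. Set the premix addition to the vitamin required divided by the loading you found.

A susceptible compound can lose over a third of its content this way, but support for that figure is slim, and only your assay can tell you about this vitamin. If recovery is poor, compare freeze-dried and spray-dried batches by the same assay, because adding more premix also adds any breakdown products. If the assay confirms 8%, specify 8%.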